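"Healthy cells that don't sense flow" would be my snap reading of a rat artery whose lining answers acetylcholine but ignores moving fluid. It could be quite wrong. One brand of the euthanasia drug pentobarbital produces that state, while another at the same dose doesn't. Additives may be responsible, though that is unproven.

My other reading concerns the oxidase test used to identify bacteria. Two suppliers' products can agree on control species yet split over Stenotrophomonas maltophilia, for no established reason, and the identification panel gets blamed for the wrong name. Each product looks fine on one check while consistently spoiling another measurement.

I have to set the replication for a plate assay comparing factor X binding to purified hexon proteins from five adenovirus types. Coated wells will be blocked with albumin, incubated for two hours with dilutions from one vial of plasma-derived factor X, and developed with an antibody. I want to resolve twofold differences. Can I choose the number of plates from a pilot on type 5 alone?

That would let one test subject certify a reagent for all the rest. A pilot measures scatter, and no number of plates averages away a selective bias. Type 5 would be my control species, with any of the other four a possible Stenotrophomonas.

The candidate troublemaker is active factor Xa, traces of which in plasma factor X disturb surface plasmon resonance with only some adenovirus types. Capsid cleavage is just a proposed explanation, so I can only suspect an effect on isolated hexon. If there is one, I could get a precise but false ranking, with no way to predict its direction.

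Since this impurity can be inactivated, I needn't hunt for another supplier. I'll treat a portion with the covalent inhibitor GGACK, 125 µM for 30 minutes on ice, and dialyze it at 4°C into calcium-containing buffer. The pilot will compare it with separately dialyzed, mock-treated protein at equal concentration on all five hexons, where interference should appear as a gap between treatments. I'll calculate the plate count from the inhibited wells and use that preparation throughout.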